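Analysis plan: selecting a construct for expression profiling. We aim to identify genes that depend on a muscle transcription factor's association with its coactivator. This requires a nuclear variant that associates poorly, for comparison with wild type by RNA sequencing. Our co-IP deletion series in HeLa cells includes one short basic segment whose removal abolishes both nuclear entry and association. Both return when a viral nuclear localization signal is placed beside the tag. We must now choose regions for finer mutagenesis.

The rescued construct still carries a basic motif, supplied by us, which may substitute for the native segment in binding. Dropping that segment from consideration could discard the very variant we need. Moving the viral signal elsewhere would not remove the doubt.

We will therefore examine the segment first. After aligning it to the four-residue classical monopartite core, we will preserve the first, second and fourth residues for importin and give the third an alanine or a milder replacement. These constructs will carry no added signal. Each will be imaged and tested by co-IP against wild type and the deletion, with comparable inputs.

A variant will advance only if it remains nuclear and loses association. Because overexpression in HeLa cells establishes neither direct contact nor relevance in muscle, we will confirm both properties in myoblasts before sequencing. Affected genes will be treated as candidates, since other partners could share the motif. If both variants still associate, we will record the segment's binding role as unresolved and extend the search to its flanks.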